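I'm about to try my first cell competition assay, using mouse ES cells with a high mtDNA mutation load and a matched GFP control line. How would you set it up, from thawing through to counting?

I'd compare a 50:50 mix with each line grown alone during differentiation, when competition usually shows up.

Thaw both lines onto 0.1% gelatin in 2i/LIF and give them two or three passages. Test for mycoplasma, freeze spares and save a pellet to check mutation load, which can drift. If the mutants struggle, give both lines 50 µg/ml uridine and 1 mM pyruvate throughout.

Dissociate with Accutase, wash out the 2i/LIF and count with trypan blue. Seed fibronectin-coated 12-well plates in N2B27, with triplicate wells per condition per day. Pilot 40,000, 80,000 and 160,000 total cells per well. Crowding can protect the mutants, probably by depleting the proline needed for their elimination, so try fewer cells if competition is weak. This varies between labs, so check which density gives the most elimination with healthy monocultures. Run leftover mix on the cytometer for your true starting ratio, and feed daily with a fixed volume.

Harvest on days one to four, using day one as your attachment baseline. Count each well, then measure the GFP fraction by flow, excluding doublets and DAPI-positive cells. Check the control-only wells for GFP silencing, because those cells would score as mutants. Imaging fixed wells also works and shows where cells die.

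Multiply totals by fractions and compare each line's fold expansion alone and mixed. Competition means the mutants do worse mixed than alone, as a falling percentage could just reflect slower growth. Confirm with cleaved caspase-3 staining, and repeat on three separate passages.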